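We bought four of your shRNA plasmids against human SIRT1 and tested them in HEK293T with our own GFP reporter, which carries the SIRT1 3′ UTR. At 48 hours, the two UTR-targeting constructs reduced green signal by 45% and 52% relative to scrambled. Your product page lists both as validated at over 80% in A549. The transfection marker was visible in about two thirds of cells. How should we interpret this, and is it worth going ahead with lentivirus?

Yes, I would go ahead with lentivirus. Both constructs are clearly active, and a 48 hour reporter assay often understates the knockdown seen in transduced, selected cells.

If your reporter is stably integrated and you measured the whole population, the untransfected third limits the possible reduction to about 67%. Your results then correspond to roughly 68% and 78% in transfected cells, close to the listed figure. If you co-transfected the reporter, that correction mostly does not apply, because the plasmids tend to enter the same cells. The likelier limits are then excess reporter, the stability of GFP, which has a half-life of about a day, and insert length. The full SIRT1 3′ UTR is about 1.8 kb, long enough to make good hairpins look mediocre, especially at sites far from GFP.

For a quick check, read at 72 hours by flow cytometry and compare median GFP in marker-positive cells. For co-transfection, use about 50 ng of reporter with 450 ng of shRNA plasmid per well of a 24-well plate. If you want to keep using the reporter, try a 400 to 650 bp fragment with the target site close to the GFP stop codon.

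Package both constructs and the scrambled control, transduce your intended cells at an MOI of about 1 to 3, and select or sort. Measure endogenous SIRT1 by qPCR and western blot five to seven days later, since efficiency varies between cell lines.

If the other two constructs target the coding sequence, your reporter cannot assess them, so package them as backups. The UTR pair has the advantage that you can rescue it with a SIRT1 cDNA lacking the UTR.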